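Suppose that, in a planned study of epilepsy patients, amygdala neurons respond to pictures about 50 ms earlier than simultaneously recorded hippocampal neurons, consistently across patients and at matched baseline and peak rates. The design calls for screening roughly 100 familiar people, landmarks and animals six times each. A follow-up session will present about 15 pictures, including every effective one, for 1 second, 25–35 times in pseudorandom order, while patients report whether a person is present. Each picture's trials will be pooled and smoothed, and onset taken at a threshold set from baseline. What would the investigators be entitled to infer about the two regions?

If the timing difference were misleading, the cause would have to survive simultaneous recording, replication across patients and rate matching, which already address clock errors and the main threshold biases.

Habituation is one candidate, since pooling hides changes across trials. It would have to delay hippocampal onset about 50 ms more than amygdala onset across most of the session. Repetition chiefly reduces response strength, however, and peak rates are matched. A low threshold on pooled firing also tends to follow the earlier-responding trials. Habituation is therefore unlikely to explain the gap, and comparing early with late trials would check it.

A slower hippocampal rise could also delay threshold crossing despite equal peaks. With a threshold roughly a fifth of the way up, though, the rise would need to last about 250 ms longer, which would be conspicuous in the firing profiles.

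The investigators could infer that, for these familiar pictures and this task, responsive amygdala neurons begin firing about 50 ms before responsive hippocampal neurons in these patients. That establishes an order of activation. It does not show that the amygdala drives the hippocampus, because parallel inputs with different delays would give the same result.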